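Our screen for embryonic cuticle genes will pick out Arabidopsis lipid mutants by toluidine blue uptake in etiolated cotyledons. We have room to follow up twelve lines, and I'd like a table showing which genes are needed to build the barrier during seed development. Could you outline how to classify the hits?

Give the table separate seedling and embryo columns, because leaky seedlings accompany near-wild-type embryo staining in one cutin mutant, and possibly others.

Dissect about 30 fully expanded, immature embryos per hit, alongside wild type and leaky ale1-4. Match stages, as wild type grows noticeably less permeable from mid torpedo. Stain for one minute (0.05% w/v toluidine blue, 0.4% v/v Tween-20) and rinse five times. Where only seedlings leak, stain fresh mutant and wild-type embryos for longer. Classify hits with excess embryo staining as embryonic barrier mutants, and list the rest as having leakage detectable only later.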